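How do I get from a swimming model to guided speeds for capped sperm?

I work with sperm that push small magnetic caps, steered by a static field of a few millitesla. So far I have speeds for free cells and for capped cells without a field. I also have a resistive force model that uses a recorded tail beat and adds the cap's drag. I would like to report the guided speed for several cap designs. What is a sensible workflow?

Begin with each design's measured field-free speed multiplied by 1.6, and then calibrate under your working field. For bull sperm in roughly 20 µm caps coated with iron on one side, a static 5–10 mT field can add about 60–70% to the speed without changing beat frequency. Most of that gain is already available at 5 mT.

Your model will miss this because it prescribes the beat. Suppressing yaw in such a model adds only a few percent, and suppressing roll adds almost nothing. A living flagellum reacts to constraints on the head, probably by changing its waveform in this case.

Here is how to calibrate.

1. Film every design with the field off and on, for three seconds at about 500 frames per second.
2. Smooth the positions over about 0.1 seconds and calculate average path speed, v. For travel times, use progress along the intended direction, since guided tracks can be helical.
3. Extract beat frequency, f, from flagellar curvature. If the tail is hard to see, subtract a moving average from the cap's orientation angle and locate the spectral peak. This also gives the yaw amplitude.
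4. Examine f and v/f separately. Cavity shape mainly affects f, with a locked head beating faster. Expect capping to roughly halve v/f and the field to restore some or nearly all of that loss.
5. Track one swimmer while switching the field, looking for a reversible rise in speed. Watch empty caps too, because drift would point to magnetic pulling.

The evidence is limited to bull sperm in watery medium at 38 °C, and there is little of it. The waveform change is an inference, and the visible drop in yaw may be small. Measure afresh for other species, caps or field strengths, and for viscous fluids or narrow channels. Do not apply the factor to uncapped sperm or to swimmers driven by rotating fields.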